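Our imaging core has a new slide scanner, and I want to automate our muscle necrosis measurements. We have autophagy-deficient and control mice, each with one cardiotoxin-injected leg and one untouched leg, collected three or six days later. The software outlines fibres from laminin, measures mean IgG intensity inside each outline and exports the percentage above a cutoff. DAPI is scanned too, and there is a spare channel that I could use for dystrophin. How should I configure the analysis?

Give the classifier shape and neighbourhood information as well as brightness. With reduced autophagy, fibres far beyond the lesion may admit IgG and recover. An intensity cutoff could then inflate necrosis by tens of percentage points in that genotype alone. Dystrophin will not rescue the day 3 call, since it moves inside both dying and merely leaky fibres.

Scan entire sections. For each fibre, export IgG intensity, area, circularity, nuclear position and nearby nuclear density. Calibrate against untouched legs of the same genotype, whose fibres may be smaller to begin with.

Label positive fibres "leaky" when their size and outline are normal, their nuclei peripheral and their surroundings free of infiltrate. Reserve "necrotic" for positive fibres surrounded or invaded by cells. Add undamaged, regenerating and uncertain classes, and validate blind against adjacent H&E and embryonic myosin stains. Export each class as a percentage of all fibres per animal.

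This behaviour is not established across models, so inspect matching regions on day 6. Recovery should leave large, unstained fibres with peripheral nuclei, whereas death should leave small, centrally nucleated replacements.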